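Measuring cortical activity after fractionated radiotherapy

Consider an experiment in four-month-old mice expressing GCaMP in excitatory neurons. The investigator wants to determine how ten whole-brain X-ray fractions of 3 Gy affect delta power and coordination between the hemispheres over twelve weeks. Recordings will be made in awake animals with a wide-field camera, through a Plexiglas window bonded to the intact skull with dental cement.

Complete irradiation before implanting, even though this sacrifices the pretreatment recording. X-rays can degrade an installed window, reducing apparent power and correlations just as brain injury would. Because the damage accompanies treatment, neither baselines nor windowed shams control for it.

Randomize age-matched mice to radiation or sham anesthesia, implant both cohorts once recovered, and compare them at identical animal and window ages.

Evidence for this artifact remains limited. Investigators who need individual baselines should first verify that irradiated and sham windows stay equally clear in living mice throughout follow-up.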